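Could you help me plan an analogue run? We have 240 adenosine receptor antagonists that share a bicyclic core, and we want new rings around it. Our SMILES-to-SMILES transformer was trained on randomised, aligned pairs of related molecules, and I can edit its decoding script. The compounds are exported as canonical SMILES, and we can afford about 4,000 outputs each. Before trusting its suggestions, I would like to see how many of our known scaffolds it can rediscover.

Most people would submit the export unchanged, but canonical strings often begin in a substituent. A model trained like yours appears to copy early atoms and edit later ones, so it may protect that substituent and rewrite your bicycle. Writing the core first can raise recall severalfold.

Match the core in each ligand, shuffle atoms repeatedly with RDKit's RenumberAtoms, and write SMILES with canonical=False. Use _smilesAtomOutputOrder to select one string that opens with the whole core, or completes it soonest. Merely rooting at a core atom lets the traversal leave too early.

For a smaller extra gain, supply the opening core tokens as already generated, provided they neither freeze a substituent nor close a position you want varied. Sample your full budget at temperature 1.2, dropping partial strings that cannot become valid.

For each input, calculate the fraction of known Bemis–Murcko scaffolds recovered, excluding its own from both counts, then average. Evidence is limited, so first confirm on a few ligands that core retention and recall both improve over the export.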